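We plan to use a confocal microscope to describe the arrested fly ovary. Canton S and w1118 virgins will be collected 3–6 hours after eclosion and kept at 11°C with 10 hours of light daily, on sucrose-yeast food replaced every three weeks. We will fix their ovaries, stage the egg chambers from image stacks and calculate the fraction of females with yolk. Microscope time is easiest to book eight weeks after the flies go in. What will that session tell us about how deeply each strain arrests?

Begin with how the number arises. Each female is dissected once, so k yolky females out of n estimate p(t), the chance of carrying yolk in that strain at week t. More females or sharper images improve that estimate. One session represents the whole cold period only if p(t) is flat.

In Canton S it is far from flat. Expect about half to have yolk at 1–2 weeks, under a tenth at 3 weeks, half again at 6–9 weeks and about 70% at 12, all without warming. In w1118, incidence keeps climbing, passing roughly 40% at 3 weeks. An eight-week session would therefore miss deep arrest in Canton S and conceal the different shapes of the two curves.

It follows that you need p(t) for each strain:

1. Randomly divide one eclosion cohort among at least four vials per date, with about ten females per vial.
2. Dissect and fix at weeks 1, 2, 3, 6, 9 and 12, and read the stacks under coded names.
3. Count a female in k if any oocyte is at stage 8 or later. Keep the stages, since k treats one yolky oocyte like a mature ovary.
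4. Image newly eclosed females, which should all be negative, and females given a week at 25°C with 12-hour days, which should all be positive. These test the extremes only, leaving borderline calls unchecked.
5. Plot k/n by vial, and confirm that replicates agree well enough to separate a dip, a rise and a flat line.
6. Sample at a dip, or anywhere within a low stretch. For a steady rise, report incidence with its week.

Why would yolk fall and then return? Early yolk may be resorbed before the arrest loosens, but nobody has pinned down the cause. The booking does not depend on it. If you get only one session, image Canton S at 3 weeks, and describe w1118 at that date as partly arrested.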